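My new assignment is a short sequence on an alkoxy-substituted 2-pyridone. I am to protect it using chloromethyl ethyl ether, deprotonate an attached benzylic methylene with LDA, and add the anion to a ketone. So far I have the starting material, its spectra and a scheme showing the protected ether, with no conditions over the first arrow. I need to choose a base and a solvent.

My instinct says silver carbonate in benzene, but with this electrophile both silver and low polarity can favour nitrogen, silver even exclusively. I will instead try diisopropylethylamine in DMF, where oxygen may win by about four to one, keeping the carcinogenic chloride in the hood. Precedent is slim, so I must check the acetal carbon: about 91 ppm means oxygen, while 71–78 ppm points to nitrogen. A wine-purple lithiation would prove nothing, because the N-isomer can show that colour without adding to the ketone. If I get that isomer, I will repeat the protection.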